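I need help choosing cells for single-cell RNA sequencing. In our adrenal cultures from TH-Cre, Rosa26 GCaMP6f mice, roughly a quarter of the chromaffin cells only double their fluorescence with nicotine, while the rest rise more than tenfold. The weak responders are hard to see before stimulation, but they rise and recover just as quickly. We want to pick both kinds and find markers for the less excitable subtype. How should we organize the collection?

Hold off on collecting, because your subtype may just express little GCaMP. Even Rosa26 reporters can label unevenly, and F/F0 shrinks in very dim cells, plausibly because autofluorescence dominates F0.

First plot peak ratio against background-subtracted baseline at identical settings. If small ratios track dimness with normal kinetics, suspect expression. The evidence for this link is limited, so check with GFP and tyrosine hydroxylase staining. Report the brightness groups separately, without calling either less excitable. Consider Sox10-Cre for more uniform labeling, and sequence response classes only if they persist among comparably bright cells.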